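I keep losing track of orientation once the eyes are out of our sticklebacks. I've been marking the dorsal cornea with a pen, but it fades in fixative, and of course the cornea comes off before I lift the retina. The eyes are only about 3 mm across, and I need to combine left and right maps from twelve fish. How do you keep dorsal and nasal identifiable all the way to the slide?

Replace the ink with a cut, and carry that cut into the retina before the cornea comes off. I'd use one deep dorsal slit and a smaller nasal notch, because two different marks also tell you if the retina has been flipped.

Make the first mark while the eye is still in the head. Under the dissecting scope, nick the dorsal limbus with a microknife or razor chip, continuing just into the sclera and peripheral retina. Then enucleate and fix each eye in its own tube, labelled with fish and side. If fresh eyes collapse, fix the head with the corneas punctured and make the cuts afterwards, when the tissue is firmer.

Before removing the cornea and lens, extend the dorsal nick through sclera and retina, about two thirds of the way to the optic disc, and cut a small V at the nasal margin. The slit doubles as your first relieving cut. Keep the others clearly shorter, and photograph the eyecup and finished mount, since tears can mimic marks. The embryonic fissure, where visible, gives a useful ventral cross-check. If the notch tears too readily at this size, the dorsal slit alone is enough, provided you know the side and which surface is up.

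Mount every retina ganglion cell layer up, remembering that it naturally cups towards that surface. Viewed this way with dorsal at the top, nasal lies on the right for a right eye and on the left for a left eye. Check once whether your microscope or camera mirrors the image, using a slide with a letter written on it.

To combine maps, mirror all the left eyes, centre on the optic disc, rotate to align the dorsal slits and scale to a common size. The R package Retistruct helps if the cuts distort things badly. Average the two eyes within each fish first, so that your sample size stays twelve.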